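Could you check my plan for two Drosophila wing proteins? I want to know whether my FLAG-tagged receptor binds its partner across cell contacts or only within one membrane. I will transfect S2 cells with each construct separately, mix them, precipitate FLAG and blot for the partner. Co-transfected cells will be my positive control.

A blank from that mix cannot establish same-cell-only binding. Overexpressed β8 integrin in HEK-293T cells detectably captures neighbouring neuropilin 1 only when its own cells express neuropilin too. That is one pair on unquantified blots, and flies may differ.

Also mix receptor-plus-partner cells with neighbours expressing a distinguishable partner, and blot for that version. Include empty-vector neighbours to reveal cross-reaction, and combined separate lysates to reveal binding after lysis. If only this added co-culture is positive, report evidence for partner-dependent binding between cells, without excluding protein or plasmid transfer.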